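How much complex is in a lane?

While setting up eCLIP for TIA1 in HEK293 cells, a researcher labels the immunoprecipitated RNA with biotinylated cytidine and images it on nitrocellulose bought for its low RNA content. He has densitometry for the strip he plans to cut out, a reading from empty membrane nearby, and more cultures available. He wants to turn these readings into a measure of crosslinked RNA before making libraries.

Light from the strip comes from crosslinked RNA, C, UV-independent material, N, and local background, B. Thus I₊ = C + N + B. Subtracting empty membrane leaves C + N, which overstates C because nitrocellulose can retain non-crosslinked RNA.

An equal, unirradiated sample on the same blot, at the same unsaturated exposure, gives I₋ = N + B, assuming UV leaves N roughly unchanged. Therefore C ≈ I₊ − I₋, and the UV-independent share is

f ≈ (I₋ − B) / (I₊ − B).

Limited evidence puts f around a tenth, occasionally a fifth or higher. Above roughly 0.2, split samples across two products. A fall in N implicates the membrane.

The membrane's own RNA never underwent labelling, so it appears in neither equation and must be sought as foreign input reads. A product low in such RNA can still give a larger N.

Finally, f says nothing about where reads map, and input-normalized peaks generally change little. Before rejecting a product, sequence from both and check whether their fold-enrichments agree as closely as replicates on one membrane.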